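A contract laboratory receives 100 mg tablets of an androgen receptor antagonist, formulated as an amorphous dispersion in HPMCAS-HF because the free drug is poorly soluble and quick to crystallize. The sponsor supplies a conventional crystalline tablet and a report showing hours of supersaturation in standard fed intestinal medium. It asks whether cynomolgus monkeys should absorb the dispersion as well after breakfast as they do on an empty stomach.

Repeat the FeSSIF-V2 test at pH 5.0, 5.5, 5.8 and 6.0 before answering, changing nothing else in the medium. Fed monkeys are reported to span these values, and the standard 5.8 can conceal a steep loss of release just below it. While the polymer remains undissolved, absorbed water lets the trapped drug crystallize.

Use three vessels per product and medium, including FaSSIF, and follow intact tablets for five hours. Keep to 75 rpm, because 150 rpm can disguise gelling. Add at least double the crystalline solubility measured in each medium, and report concentrations as multiples of that solubility. Pretreat additional tablets in gastric fluid for an hour, and check recovered solids by powder diffraction.

A dispersion that only reaches saturation at pH 5.0–5.5, beside a control unaffected by pH, warrants a warning of lower AUC, lower Cmax and a much later Tmax. Crystal peaks make that warning firmer, while supersaturation everywhere is reassuring. The screen is lightly validated and cannot size the effect, so recommend a 48-hour fed/fasted crossover of both tablets, including samples between 8 and 24 hours.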